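**Handout: Choosing a working solution**

A hasty reader would call a certain positively charged dye useless for making hydrogen under light. In fact, it works only as aggregates, and the concentrated ascorbate supplied as an electron donor dissolves them, probably by displacing their counterions. Anything present in great excess can disturb an association on which the result depends.

**Exercise**

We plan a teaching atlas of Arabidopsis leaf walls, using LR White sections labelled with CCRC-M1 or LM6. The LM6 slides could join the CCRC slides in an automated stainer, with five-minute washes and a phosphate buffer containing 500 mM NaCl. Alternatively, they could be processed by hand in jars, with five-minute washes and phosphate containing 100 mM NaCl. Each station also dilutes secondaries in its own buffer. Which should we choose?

**Solution**

The stainer's salt is the ingredient in excess, and the vulnerable association is between antibody and wall. Practical experience, still limited, is that LM and JIM antibodies can bind inconsistently at 500 mM, probably because salt weakens their grip. The atlas could then show gaps where arabinan is present.

Choose the jars. The dye is rescued by adding an aggregating salt, but here the remedy is to use less salt. Wash LM6 slides and dilute their anti-rat secondary in 10 mM potassium phosphate, pH 7.2, with 5.84 g/L NaCl, which is 100 mM. Leave CCRC-M1 in the stainer. If any LM6 slide processed there looks faint, compare adjacent sections in both buffers before doubting the secondary or the leaf.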